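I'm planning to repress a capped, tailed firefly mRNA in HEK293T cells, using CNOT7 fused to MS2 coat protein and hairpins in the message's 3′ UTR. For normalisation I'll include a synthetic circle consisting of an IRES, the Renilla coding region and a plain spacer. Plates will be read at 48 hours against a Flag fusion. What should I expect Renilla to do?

You are counting on an RNA being unaffected by a protein that has no substrate on it. This can fail, because a repressor docked on an RNA probably enlists other factors. Docked CNOT7 or DCP1A can remove over 90% of a synthetic circle's output with no tail or cap to work on, so a catalytic label alone guarantees nothing.

That effect needs a docking site, though, and your circle has no MS2 hairpins. The coat protein will carry CNOT7 to the firefly message only. A hairpin-free Renilla circle is the standard reference for this kind of assay, and you should expect it to hold steady. Divide firefly by Renilla in each well, and express that relative to the Flag wells as usual.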